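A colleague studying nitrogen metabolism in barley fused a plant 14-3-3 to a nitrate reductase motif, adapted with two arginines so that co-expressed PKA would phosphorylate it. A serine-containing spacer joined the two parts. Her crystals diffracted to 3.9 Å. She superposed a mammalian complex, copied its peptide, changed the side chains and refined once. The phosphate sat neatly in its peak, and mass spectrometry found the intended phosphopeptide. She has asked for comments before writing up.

The model may be right, but neither observation identifies the bound residue. Mass spectrometry shows that the intended site is modified somewhere in the sample, and any bound phosphoserine would fill that peak. PKA can apparently also act on a spacer serine lying just before the arginines. That segment can enter the groove backwards, putting a residue about five places earlier in the pocket. Support for this is limited, and its frequency is unknown.

She should list all tail serines and threonines with arginines two or three positions away on either side, then calculate maps from a model that has never contained peptide. The key step is to trace from the conserved C-terminal tryptophan to the phosphate and count the residues that fit, considering neighboring dimers and symmetry mates. A continuous connection too short for the intended site points to the spacer. Proximity alone does not, because a longer tether can loop.

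Each feasible site should then be built in both orientations, groove by groove, and compared for omit density, connectivity and geometry after identical refinement. If none wins, she should model only supported backbone and phosphate and say so. A spacer free of serine and threonine would test the assignment and make a better construct.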